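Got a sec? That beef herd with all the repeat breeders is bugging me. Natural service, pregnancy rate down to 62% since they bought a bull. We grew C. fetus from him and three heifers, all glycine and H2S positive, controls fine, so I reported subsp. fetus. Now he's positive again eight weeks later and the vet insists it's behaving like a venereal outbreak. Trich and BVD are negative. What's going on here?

I think the vet is right, and my best bet is venerealis, probably biovar intermedius. It can tolerate up to 1.1% glycine, so growth on the standard 1% plate doesn't establish subsp. fetus. Your report followed the standard scheme, but intermedius produces H2S, so the call rested entirely on glycine. Good controls can't exclude that error.

There are two other reasonable explanations. A heavy inoculum may have pushed a more sensitive intermedius through the glycine, or this could be a true subsp. fetus spreading venereally, which occasionally happens. Incidental gut contamination fits poorly with three heifers and a bull that is still positive eight weeks later.

Here's how I'd sort it out:

- Freeze every isolate now, including both from the bull if you still have them.
- Run nahE PCR for species and ISCfe1 for venerealis. ISCfe1 positives would strongly support venerealis, though a negative wouldn't clear the herd.
- Repeat the glycine test as a series (say 0, 1.0, 1.1, 1.2, 1.3 and 1.5%) from fresh growth at McFarland 1. Growth that stops at or below 1.1% points to intermedius, while growth above it favours subsp. fetus. Either result is presumptive, and the cutoff may differ on your medium, so include genetically typed fetus, venerealis and intermedius controls.
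- Sequence the bull and heifer isolates. Core genome phylogeny will settle the lineage, and nearly identical genomes would support transmission whatever the subspecies.

I'd ring the vet today and amend the report to "Campylobacter fetus, subspecies under investigation, findings consistent with bovine genital campylobacteriosis." Check whether that is notifiable locally.

Herd control needn't wait for typing. Take the bull out of service and test any other bulls three times, at least a week apart and before treatment. Culling him is safest, although vaccination plus antibiotics can clear a valuable young bull if negative retests confirm it. Vaccinate the breeding herd, pregnancy test and cull empties, and use AI or clean, vaccinated bulls next season. Most females clear the infection within several months, but a few carry it through calving. Ask where the bull came from, too, because that herd may have the same problem.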